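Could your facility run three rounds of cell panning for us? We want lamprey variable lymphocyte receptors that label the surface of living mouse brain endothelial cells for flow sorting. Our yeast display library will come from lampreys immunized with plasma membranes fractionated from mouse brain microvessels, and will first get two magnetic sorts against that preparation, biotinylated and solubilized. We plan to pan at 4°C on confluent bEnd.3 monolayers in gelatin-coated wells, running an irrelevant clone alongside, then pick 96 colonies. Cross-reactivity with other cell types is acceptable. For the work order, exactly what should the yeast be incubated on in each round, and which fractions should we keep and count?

What the panning recovers depends on what the library already recognizes. Brain microvessels are wrapped in basement membrane, and a plasma membrane fraction from them is likely to carry some of that matrix along. The lampreys would be immunized against it, and two magnetic sorts on the same preparation could retain those binders.

Would a monolayer then remove them? Probably not, because bEnd.3 cells deposit their own matrix. Confluence hides much of it, but gaps and cells lost during cold washes expose more, and multivalent yeast can hold tightly to an abundant, immobilized target. Such clones would beat your irrelevant control and look like successful enrichment, yet label dissociated cells poorly. Working at 4°C limits internalization but does nothing about this.

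Subtracting on another cell type would discard shared surface binders that you're happy to keep. Gelatin alone would miss laminin, fibronectin and other deposited components. The closest match to the unwanted target is the cells' own matrix. I can't predict its share of your library, but I think the risk of it dominating 96 picks is substantial enough to add a subtraction.

For all three rounds, write the order as follows. First incubate induced yeast at 4°C on decellularized bEnd.3 matrix, made by growing matching monolayers on gelatin and removing the cells without proteases. Keep the unbound yeast and transfer them onto live, confluent bEnd.3 monolayers at 4°C. Wash, discard the unbound yeast from this second incubation, and recover the cell-bound fraction for regrowth and induction. Plate dilutions to count the input, the matrix-bound fraction, the transferred fraction and the cell-bound output, treating the irrelevant clone identically. The matrix-bound yeast are counted but never carried forward. Pick your 96 from the third cell-bound output, and confirm hits by flow on live, dissociated brain endothelial cells.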